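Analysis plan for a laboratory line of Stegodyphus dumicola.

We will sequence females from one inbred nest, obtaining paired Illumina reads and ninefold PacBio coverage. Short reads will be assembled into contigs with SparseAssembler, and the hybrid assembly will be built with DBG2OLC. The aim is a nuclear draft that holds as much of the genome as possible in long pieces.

Contig selection will precede hybrid assembly. At this coverage in S. dumicola, using every contig to anchor long-read overlaps shortens and fragments the DBG2OLC output relative to using a set restricted by length and depth.

We will plot read depth against contig length and call the central depth of the long contigs D. A contig will be retained if it exceeds 300 bp and lies within our depth limits, initially 0.5D to 1.5D. Losing the majority of contigs is expected and will not be grounds for relaxing these limits.

PacBio reads shorter than 1 kb will be omitted. DBG2OLC will be run with `LD 0 k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`. Genome size estimation, Pilon polishing and short-read mapping will draw on all quality-passed Illumina reads.

We will report total length and the contiguity statistic N50. Because an accuracy benefit from selection remains unproven, we will also report BUSCO conserved-gene completeness and duplication, short-read mapping, and clustered breaks in long-read alignments. The polished assembly from the selected contigs will be our draft.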